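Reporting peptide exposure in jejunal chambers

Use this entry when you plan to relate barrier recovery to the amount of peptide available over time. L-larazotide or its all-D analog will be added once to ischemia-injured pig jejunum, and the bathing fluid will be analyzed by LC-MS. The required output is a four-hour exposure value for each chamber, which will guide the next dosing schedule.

1. Measure exposure directly, because starting concentration multiplied by four hours can greatly overstate it. On this tissue ex vivo, the D analog loses terminal glycines and persists only about twice as long as the L form. Laboratories do not all agree, so establish the rate here.
2. Dose both forms equally on matched tissue and in chambers without tissue. The latter reveal losses from adsorption or chemical instability.
3. Collect fluid at 0, 30, 60, 120 and 240 minutes, since the half-life may be little more than an hour.
4. Quantify the parents and products trimmed from either or both ends. The chief L product lacks the C-terminal glycine, while the chief D product lacks one N-terminal glycine, so copying the L target misses it.
5. Calculate exposure by multiplying each interval's length by the mean of its two parent concentrations, then summing. Exclude fragments, which need not act like the parent.
6. Keep the schedule if little parent disappears. If trimmed products replace it, base the next incubation on the measured half-life and test a dose range, because more peptide need not improve recovery.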